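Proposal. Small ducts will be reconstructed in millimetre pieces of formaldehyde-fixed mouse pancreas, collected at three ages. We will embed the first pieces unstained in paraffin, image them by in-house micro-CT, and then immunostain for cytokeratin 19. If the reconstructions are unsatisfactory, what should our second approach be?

Review. Embedding replaces the contents of each lumen with material not much lighter than its wall. Differences that slight can be lost at laboratory X-ray intensities, which is probably why liver sometimes images badly in wax. Pancreas may behave similarly, in which case the duct tree would appear to lack its finest branches.

Since paraffin gives cellular detail in some hands and not others, establish what it does in yours. Combine a narrow core, prolonged scanning, drift correction and phase retrieval, and judge the result against sections of that core.

For the contingency, I suggest freeze-drying fixed, unstained tissue, and embedding it only after scanning and rehydration. In liver this can expose the microanatomy and preserve staining, with architecture largely intact but roughly 70% of the volume lost. It is unvalidated in pancreas, so budget spare pieces to measure shrinkage, look for cracks, and compare H&E and cytokeratin 19 with adjacent, conventionally processed tissue.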